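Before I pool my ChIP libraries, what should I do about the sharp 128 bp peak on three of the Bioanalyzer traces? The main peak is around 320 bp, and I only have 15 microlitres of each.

That peak is almost certainly adapter dimer. Remove it from those three libraries before pooling, because it clusters very efficiently and wastes reads. Your 15 µl is enough for a bead cleanup.

1. Bring each library to 50 µl with 10 mM Tris, pH 8, so the bead ratio is easier to pipette accurately.
2. Add 45 µl (0.9x) of well resuspended, room temperature AMPure XP beads, mix and leave for 5 minutes.
3. Separate on the magnet, saving the supernatant until you have confirmed recovery.
4. Wash twice with 200 µl of fresh 80% ethanol, then air dry for about 2 minutes without letting the pellet crack.
5. Elute in 17 µl of Tris and collect 15 µl.
6. Rerun the Bioanalyzer and requantify, aiming for dimer below about 1% by molarity, or 0.5% for patterned flow cells.

Expect to lose roughly 20 to 30% of the library. If dimer remains, repeat at 0.8x.

If the libraries are too dilute to clean separately, combine the three according to the molarity of their main peaks and clean them together, accepting that you cannot rebalance them afterwards. Gel purification is the fallback for stubborn dimer, though recovery is lower. Avoid extra PCR cycles until the dimer is gone, since it amplifies preferentially.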